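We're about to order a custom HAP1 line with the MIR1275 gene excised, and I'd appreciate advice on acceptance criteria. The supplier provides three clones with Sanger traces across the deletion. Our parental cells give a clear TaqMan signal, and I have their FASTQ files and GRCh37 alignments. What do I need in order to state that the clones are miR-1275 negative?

Mature miR-1275 is only 17 nucleotides long, and a read that short often cannot identify its origin. Chance alone gives about 0.4 human matches at that length. This one matches both chromosome 6 and a transcript from the spacer promoter of ribosomal DNA (rDNA), which GRCh37 largely lacks. Sanger traces therefore establish only the edit.

Your essential criterion is measured loss of the mature RNA. Excising the annotated gene can abolish the signal, so the order is reasonable, but reports on the source conflict and HAP1 needs its own check.

1. Before ordering, query T2T-CHM13 with those 17 bases, leaving off the hairpin flanks, which could conceal alternatives. Regard the hits as possibilities.
2. Return to the FASTQ files, keeping reads that map repeatedly or to rDNA. Quantify on a reference comprising a full 45-kilobase repeat, MIR1275 and housekeeping genes. Collapsing the repeats inflates their apparent per-locus signal.
3. On the appropriate strand, locate starts with PRO-cap and nascent 3′ ends with PRO-seq. The promoter transcript spans about 50 nucleotides, so reads reaching outside the shared bases can separate it from chromosome 6. See whether its boundaries recur in a different cell type.
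4. Should a hit fall within the transcribed spacer, where precursor signal drowns run-on data, examine α-amanitin-treated, rRNA-depleted NET-seq for repeatable peaks of around 50 nucleotides that could fold into hairpins.
5. Express the expected residue as mature output from elsewhere divided by all mature output. Busy transcription does not prove a mature product, and copy counts mislead because repeats vary in number and activity.
6. On delivery, run TaqMan on all three sequence-confirmed clones, the parent, and a blank of pooled synthetic RNAs omitting miR-1275. The normalised clone-to-parent ratio estimates that residue. Drosha or Dicer knockdown cannot replace this comparison, because rDNA-matching RNAs may hold steady or rise.

Call a clone negative only when it is indistinguishable from the blank.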